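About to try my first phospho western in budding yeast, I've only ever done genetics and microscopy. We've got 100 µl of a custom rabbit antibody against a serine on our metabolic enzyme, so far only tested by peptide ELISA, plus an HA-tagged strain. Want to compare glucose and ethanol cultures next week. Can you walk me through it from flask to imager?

Use a TCA prep, which stops phosphorylation changing during harvest, and treat this first blot as antibody validation.

1. Grow the tagged strain in 2% glucose or 2% ethanol to OD600 0.5 to 0.8. Start ethanol precultures early, as they're slow.
2. Add TCA to 10% directly to 5 OD units of culture. Don't wash first, since removing carbon changes signalling. Ice for 10 minutes and spin.
3. Bead-beat in 200 µl of 20% TCA, recover the suspension, spin and wash with cold acetone.
4. Dissolve in 100 µl Laemmli, adding Tris base until blue. Heat for five minutes at 95°C and spin.
5. Run 10 µl on duplicate gels, transfer and check with Ponceau.
6. Block in 5% BSA/TBST for an hour. Probe overnight at 4°C, one with phospho antibody and one with anti-HA, starting at 1:1,000.
7. Wash three times in TBST, add species-matched HRP secondaries at 1:10,000 for an hour, and wash again.
8. Add ECL and image without saturation. Compare phospho/HA ratios across three independent cultures.

Include a deletion strain or, ideally, a serine-to-alanine mutant, since ELISA doesn't establish blot specificity. Lambda phosphatase treatment of a spare membrane strip should also erase the band.

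Most phosphoserines tolerate boiling, but hot SDS preps occasionally lose a phospho signal. If HA is strong and the phospho blot is blank, compare your prep with the same culture bead-beaten in 8 M urea and loaded in Laemmli unheated.

If the signal is messy or stays weak, immunoprecipitate with anti-HA. Aliquot the antibody, and save the diluted primary for reuse.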